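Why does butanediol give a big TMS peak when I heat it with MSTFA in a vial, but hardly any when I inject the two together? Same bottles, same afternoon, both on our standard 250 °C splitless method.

Most likely your inlet is too hot for the butanediol to get enough contact with the MSTFA. In the vial, they spend minutes together as concentrated liquids. MSTFA boils near 130 °C, so at 250 °C it flashes off and both are swept onto the column within seconds, with two hydroxyls to convert. Your vial result shows that the chemicals are basically fine.

I'd work through these in order:

1. Increase the contact time. Try the inlet at 100 °C, splitless for a minute. Use a single-taper liner with deactivated wool and turn off any pressure pulse. With a PTV, inject at about 60 °C and ramp at 2 °C/s to 250 °C, splitless for 2 minutes. Cooling doesn't help on every setup, and too cold hurts transfer, so compare several temperatures against your vial result and check blanks for carryover.
2. Help the reaction along. Use dry pyridine as the solvent and MSTFA with 1% TMCS. Avoid water and alcohols, which compete for the small amount of reagent injected.
3. Check delivery and backflash. Confirm that the syringe really draws both plugs, and try 0.5 µL of sample with 1 µL of reagent so the vapour fits the liner.

To tell these apart, look for free diol and mono-TMS in the co-injection run. Plenty of mono-TMS means the reaction starts but doesn't finish. Only free diol, usually a tailing peak, suggests very little contact or missing reagent. Very little of anything points to injection losses, although free diol can hide under the solvent delay.

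Conversion may remain partial, so calibrate by the same injection, ideally with labelled butanediol. If it stays too low, use the vial at 60 °C for 30 minutes, which many autosamplers can automate.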